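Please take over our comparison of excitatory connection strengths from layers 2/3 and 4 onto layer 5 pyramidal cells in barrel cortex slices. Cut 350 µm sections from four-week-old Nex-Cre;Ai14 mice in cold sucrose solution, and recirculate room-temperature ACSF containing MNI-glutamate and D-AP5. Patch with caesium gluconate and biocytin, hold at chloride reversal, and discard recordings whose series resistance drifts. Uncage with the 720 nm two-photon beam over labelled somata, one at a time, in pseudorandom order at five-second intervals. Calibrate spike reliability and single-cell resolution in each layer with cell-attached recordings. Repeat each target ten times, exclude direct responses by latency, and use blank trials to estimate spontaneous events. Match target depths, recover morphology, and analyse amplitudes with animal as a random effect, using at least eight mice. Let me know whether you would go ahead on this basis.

The bath is a useful place to begin, because MNI-glutamate does more than wait for light. At two-photon concentrations it substantially blocks GABA-A receptors, which would undermine a map of inhibition. Here we measure excitation at chloride reversal, so the remaining concern is that disinhibition could recruit extra cells. Firing one neuron every five seconds, with NMDA receptors blocked, makes that unlikely, and network bursts would be conspicuous. Recirculation might accumulate free glutamate, but each flash photolyses a tiny volume, and blank trials track background activity.

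Next comes the label. The tdTomato in Ai14 absorbs at 720 nm, so we could bleach or injure the somata we target. Bleaching alone does not change transmission, however, and exposure is limited to ten well-spaced trials. Damage that impaired firing should appear in the cell-attached calibration, which uses the same labelled population. Those recordings also show whether either layer fires extra spikes, or whether tightly packed layer 4 neighbours are activated together.

Nex-Cre labels excitatory neurons broadly, so the beam may also release glutamate onto the recorded cell's apical dendrite as it passes through both layers. Those direct responses begin almost immediately, whereas synaptic ones must wait for a presynaptic spike, so latency exclusion is reasonable.

In the pipette, caesium blocks potassium channels and improves the clamp without altering presynaptic cells. Distal inputs will still be attenuated, so our amplitudes describe strength as seen at the soma. Room temperature and D-AP5 likewise define what we measure, namely mainly AMPA currents under conditions shared by both pathways. Slicing cuts axons, particularly longer ones, but this chiefly affects how many connections we find. We are comparing amplitudes among surviving connections, with matched depths and recovered morphology.

I would go ahead as planned. I am reasonably confident that the remaining risks are small or would show up in the existing calibration, and that we will get a fair comparison of somatically recorded connection strengths in these slices.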